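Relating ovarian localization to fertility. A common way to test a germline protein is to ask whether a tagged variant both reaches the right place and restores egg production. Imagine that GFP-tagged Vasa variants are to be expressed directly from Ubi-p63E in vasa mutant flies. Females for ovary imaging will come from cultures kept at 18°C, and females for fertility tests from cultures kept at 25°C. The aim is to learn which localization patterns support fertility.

This design treats the imaged ovary as a stand-in for the egg-laying one, which requires similar protein levels in each. It is tempting to presume that cooling leaves expression unchanged or lowers it, as with GAL4/UAS. However, adult females co-expressing MSL1 and MSL2 from Ubi-p63E at 86Fb carry more of both proteins at 18°C than at 25°C. Because the explanation remains unresolved, this gives no prediction for Vasa, only a good reason to look.

The starting point is an ovary immunoblot. Allocate progeny from a single cross to the two incubators, and dissect females whose ovaries are at matching stages. Run the extracts side by side in twofold dilution steps, judge loading by total protein, and detect Vasa and its binding partners. If the amounts differ, rear a new set to confirm it. Always pair a variant with a wild-type control of equal copy number from the same incubator.

Matching amounts allow the original design. For unequal amounts, try imaging and testing fertility at 25°C first, and draw the link between localization and function from those females.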